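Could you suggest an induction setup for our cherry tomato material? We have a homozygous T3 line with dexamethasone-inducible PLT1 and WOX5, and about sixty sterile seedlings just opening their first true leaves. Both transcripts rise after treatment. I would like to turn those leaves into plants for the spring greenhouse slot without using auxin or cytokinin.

Most people would start by adding dexamethasone to the agar, but in such tomato lines the resulting crowd of embryo-like structures stops at the globular stage. Treat a single spot instead. Soak alginate beads in liquid culture medium with 10 µM dexamethasone, lay your leaves on plates lacking hormones and inducer, and set a bead on each upper surface. Expect fewer embryos, at around four weeks, but these can develop into plants. Pick them when they have cotyledons and continue without dexamethasone. Yields aren't established, so track rooted plants per leaf.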